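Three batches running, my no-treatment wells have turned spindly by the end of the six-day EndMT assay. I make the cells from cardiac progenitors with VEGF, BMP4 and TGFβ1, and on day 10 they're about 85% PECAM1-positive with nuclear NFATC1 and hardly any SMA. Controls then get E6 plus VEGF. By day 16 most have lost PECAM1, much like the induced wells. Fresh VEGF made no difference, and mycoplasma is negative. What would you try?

I'd first rederive without BMP4 and TGFβ1. Both promote EndMT, so cells can look clean on day 10 and still drift. Replate day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 with 100 ng/mL VEGF, adding 10 µM Y27632 for the first day. Feed every other day, and keep controls in that full VEGF dose through day 16.

This suits progenitors made with Wnt3a/BMP4, then FGF2/BMP4. Yield and drift vary between labs, so check PECAM1 and nuclear NFATC1 on days 10 and 16 alongside your current recipe.

The next suspect is the medium. Try a complete endothelial medium such as EGM-2 with the same VEGF dose. Low density also encourages transition, so start the assay near confluence on fibronectin or collagen IV.

The PECAM1-negative 15% may also be overgrowing the endothelium. A CD144 or CD31 bead sort on day 10 addresses that.

Finally, the cells can make their own TGFβ. Settle all wells in 5 to 10 µM SB431542 for two days, then wash it out of those you induce.

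If drift persists after rederiving, compare sorted and unsorted cells in both media, each with and without inhibitor, and stain for VE-cadherin and SM22 on days 13 and 16. Rescue by sorting, or spindly patches expanding between cobblestones, suggests overgrowth. Widespread double-positive cells suggest true transition.

As a fallback, shorten the assay to three or four days. Use the same base medium across your final assay, and keep a vehicle-only arm, because an inhibitor-treated control is a suppressed baseline.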